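A virus-infected mouse stripped of both CD4 and CD8 T cells can have a better chance of surviving than one missing either alone. The reason is unknown, and the finding comes from an immunodeficient model, but possibly the subset left behind turns harmful.

Or consider a receptor displayed on yeast. Its complete extracellular region can perform badly because of a short greasy stretch beside the membrane, which probably makes it aggregate. Cut that off and display improves.

These share a pattern, in which taking more away gives a better outcome.

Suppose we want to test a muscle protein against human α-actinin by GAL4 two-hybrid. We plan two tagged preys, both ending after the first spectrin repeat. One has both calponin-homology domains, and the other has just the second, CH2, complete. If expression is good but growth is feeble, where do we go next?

Both designs preserve the same block, and whatever is preserved can hinder as well as help. CH2 might harbour our counterpart of the remaining cells or the greasy stretch, leading us to reject a real partner.

Unlike the receptor's trim, ours must enter the fold. In β-spectrin, losing CH1 is insufficient, but losing CH2's first helix too can make faint binding strong, probably by uncovering a site. For α-actinin this is only a hedge. Locate that helix in a structure, start a prey just after it, and compare it with intact CH2 across 0–200 mM 3-aminotriazole. Inhibition should show as greater tolerance without the helix. Use bait point mutants to check for mere stickiness.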